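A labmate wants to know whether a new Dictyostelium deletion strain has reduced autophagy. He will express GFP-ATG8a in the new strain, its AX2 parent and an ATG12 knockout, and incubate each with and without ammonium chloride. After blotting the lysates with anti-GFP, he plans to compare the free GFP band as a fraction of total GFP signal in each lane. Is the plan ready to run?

Yes, it is. The choice of band would need changing if he were using the tandem mRFPmars-GFP-ATG8a reporter. In NH4Cl-treated AX2 cells, that construct leaves RFP attached to GFP, with no detectable free GFP, and the joined product is the one that drops without ATG12 or ATG16. It is probably made in autolysosomes, though clipping at other sites or during lysis has not been excluded.

His construct is GFP-ATG8a. With no RFP in the protein, the pair cannot form, and free GFP is the appropriate fragment.

He should measure the band near 26 kDa and divide it by the sum of free GFP and intact fusion, using unsaturated exposures and lines with similar reporter expression. His design already contains the ordinary control for autophagy dependence, which is that free GFP should reproducibly increase with NH4Cl, more in the parent than in the ATG12 knockout. With that confirmed, he should score free GFP in the new strain exactly as planned.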